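How long must nothing happen before you can say that nothing will?

Cancer cells given an inhibitor of the enzyme MTAP can look wholly resistant on day six, when a familiar sensitive line has already responded. By day twelve, the same cells can prove highly sensitive. They possibly buy time by making extra enzyme.

Bacteria can create the opposite impression. Resistant colonies usually dot the cleared zone around an antibiotic within two days. Under sulfonamides they grow so slowly that the zone is still empty then, and plates need about a week. In each case, the quick examples set a closing time that the slow ones miss.

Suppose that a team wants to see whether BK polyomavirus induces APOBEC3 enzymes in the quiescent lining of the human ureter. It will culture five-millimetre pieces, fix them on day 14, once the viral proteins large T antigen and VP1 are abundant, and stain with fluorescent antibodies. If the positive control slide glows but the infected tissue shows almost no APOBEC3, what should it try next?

The team is letting an early event decide when to look for another. Whatever comes later will then seem not to occur, however good the measurement. Viral protein offers the same false reassurance as the promptly responding cancer line, and the dark section corresponds to the empty zone on the plate. The team could wrongly report that this tissue doesn't induce APOBEC3. Unlike a plate, though, fixed tissue can't go back into the incubator, so waiting means starting again.

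Neither comparison gives the date. It is a particular fact of intact urothelium that APOBEC3 shows up with late cell damage, probably through interferon signalling, and mostly in virus-negative cells surrounding infected ones that are being squeezed out. The team should fix new infected and mock pieces at about day 21. It should search several section levels for dissolving nuclei and VP1-positive cells leaving the surface, and count their neighbours separately from infected and distant cells.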